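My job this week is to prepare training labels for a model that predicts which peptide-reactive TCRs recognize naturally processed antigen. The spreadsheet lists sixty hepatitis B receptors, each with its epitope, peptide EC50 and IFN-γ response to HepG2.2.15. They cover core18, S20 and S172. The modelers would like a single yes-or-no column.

Ordinarily I'd threshold the IFN-γ, but that would teach the model one line's blind spots. S172 receptors can miss these cells yet recognize others, perhaps because antigen is low and avidity modest, perhaps also because of background. The evidence is slim, so I'll request retesting on high-envelope HepG2-SML and S-transfected HLA-A2 HeLa, with antigen-negative partners. A specific response earns a yes. A no requires failure on a target that activates another receptor against the same epitope specifically. Other blanks stay unknown, and future batches get varied targets from the outset.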